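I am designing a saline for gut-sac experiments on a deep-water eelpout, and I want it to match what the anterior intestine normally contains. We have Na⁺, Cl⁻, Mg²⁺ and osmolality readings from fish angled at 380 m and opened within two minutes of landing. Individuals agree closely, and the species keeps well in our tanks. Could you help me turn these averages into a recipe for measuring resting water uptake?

Ordinarily you would copy the averages, but yours may describe gut fluid mixed with seawater forced in during ascent. That saline would have too much NaCl, too little Mg²⁺ and excessive osmolality, distorting water uptake. Close agreement cannot exclude this, because every fish came up alike.

First hold fish in aerated seawater at bottom temperature. Sample over several weeks until values level off, always after at least four days unfed and unhandled. Confirm that gut and plasma osmolalities nearly match, then base the recipe on those fish. Keep your present readings as a capture-affected comparison.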